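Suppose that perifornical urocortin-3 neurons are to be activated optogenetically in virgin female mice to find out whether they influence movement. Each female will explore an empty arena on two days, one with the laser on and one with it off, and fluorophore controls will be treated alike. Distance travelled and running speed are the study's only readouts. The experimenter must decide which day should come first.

Session order needs special care when these neurons are tested for suppression of pup retrieval. A virgin whose first meeting with pups is unstimulated goes on retrieving under later stimulation, so such experiments must stimulate from that first meeting. The arena study, however, measures only locomotion and presents no pups. There is no first pup encounter to protect, and the ordinary design applies. Habituate the mice to the tether, and compare the on-minus-off change in movement between opsin and control groups. Randomise laser order, with half of each group starting in each condition.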